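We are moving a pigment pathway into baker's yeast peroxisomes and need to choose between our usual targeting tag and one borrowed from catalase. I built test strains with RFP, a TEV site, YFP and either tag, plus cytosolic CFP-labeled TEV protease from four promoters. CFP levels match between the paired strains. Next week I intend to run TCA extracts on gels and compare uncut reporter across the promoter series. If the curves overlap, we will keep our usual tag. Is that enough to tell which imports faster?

Overlapping curves would not establish equal speeds. Protease probably accompanies its substrate into peroxisomes, so successfully delivered reporter can be cut before TCA ever touches the cells. Measure where the red fluorescence ends up, which later cutting cannot change.

Choose a promoter giving measurable RFP in both compartments. In background-corrected confocal images, take B as mean RFP in YFP-marked peroxisomes divided by mean cytosolic RFP. With peroxisomes occupying v ≈ 0.0085 of the cell, the share delivered is roughly Bv/(Bv + 1 − v). Keep whichever tag delivers the larger share.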